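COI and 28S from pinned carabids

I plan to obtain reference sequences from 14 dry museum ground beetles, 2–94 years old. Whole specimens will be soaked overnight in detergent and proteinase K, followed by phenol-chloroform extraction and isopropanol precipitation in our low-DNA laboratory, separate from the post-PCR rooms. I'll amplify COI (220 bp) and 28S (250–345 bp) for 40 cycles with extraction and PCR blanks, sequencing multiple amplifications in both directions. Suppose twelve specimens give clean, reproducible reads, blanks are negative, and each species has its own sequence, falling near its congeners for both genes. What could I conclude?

I start with the DNA inside each beetle, which fragments with age, so only a small share may still span 220–345 bases. Mitochondrial and ribosomal targets have many copies, however, making twelve successes plausible. Forty cycles could also amplify a contaminant, so I ask what else could travel through the soak and into the PCR.

Fungi, handlers and museum pests would give sequences far from carabids. Old amplicons or drawer neighbours would tend to give repeated or misplaced sequences, and laboratory carryover might appear in the blanks. To explain this result, contamination would have to supply a different, taxonomically appropriate sequence for each species, for both genes, repeatedly. That is very unlikely.

I also consider cytosine deamination, which can change apparent bases when few templates survive. Those errors should vary among independent amplifications, so reproducible reads largely dispose of them.

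I would conclude that the twelve specimens yielded authentic COI and 28S fragments, usable as short references tied to those vouchers, after the usual check that COI translates properly. The two failures probably reflect too little amplifiable DNA. Success extends to the age of the oldest positive specimen, without guaranteeing full-length barcodes or recovery from every beetle that old.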